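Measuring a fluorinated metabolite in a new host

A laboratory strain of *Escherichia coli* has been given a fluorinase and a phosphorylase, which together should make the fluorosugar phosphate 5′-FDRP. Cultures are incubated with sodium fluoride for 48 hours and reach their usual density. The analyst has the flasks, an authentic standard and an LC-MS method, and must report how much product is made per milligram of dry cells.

Analyze the spent medium as well as the cells. Charge holds a sugar phosphate inside only while the membrane is intact, and fluoride can damage membranes without changing the growth curve. In fluoride-fed *Pseudomonas putida*, 5′-FDRP lies mostly outside the cells, although whether it leaks or is exported is unresolved. Evidence from one host cannot fix the split in *E. coli*, so measure it.

Centrifuge a known volume and retain the medium, wash and pellet. Spike parallel samples before processing to determine recovery, and calibrate below one micromolar in medium. For each fraction, multiply concentration by volume and divide by recovery, scaling to the same culture volume. Call these amounts M, W and P. Report (M + W + P) divided by dry weight, together with the extracellular share, M/(M + W + P).

At about 24 hours, compare propidium iodide fluorescence per unit cell density in producers and nonproducers given NaF, equimolar NaCl or no added salt. Extra staining confined to NaF implicates fluoride in membrane damage.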